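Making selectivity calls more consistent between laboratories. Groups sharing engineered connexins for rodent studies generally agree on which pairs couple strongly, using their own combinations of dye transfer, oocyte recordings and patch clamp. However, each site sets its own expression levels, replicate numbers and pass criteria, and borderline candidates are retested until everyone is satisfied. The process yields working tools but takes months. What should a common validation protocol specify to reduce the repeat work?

Above all, specify shared pass criteria and a stopping rule, since retesting until everyone agrees costs time and biases calls.

Use one reference assay, ideally dual patch clamp in a shared connexin-deficient mammalian cell stock, with fixed plasmids, expression windows and recording times. Test the intended pair, both homotypic pairs and relevant native connexins blind, alongside common positive and negative controls. Keep dye transfer for screening and oocytes for gating and rectification. Self-coupling in oocytes does not always carry over to mammalian cells, so send those candidates to the reference assay and let it decide whether to redesign.

A reasonable starting point is 20 cell pairs per combination across three transfections, passing when the upper confidence limit for unwanted conductance is below 5% of the intended pair's. Calibrate that limit on tools already proven in rodents.

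Borderline candidates get one repeat of fixed size at a second site, then a final pooled call. Circulate a small coded panel first to expose site differences.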